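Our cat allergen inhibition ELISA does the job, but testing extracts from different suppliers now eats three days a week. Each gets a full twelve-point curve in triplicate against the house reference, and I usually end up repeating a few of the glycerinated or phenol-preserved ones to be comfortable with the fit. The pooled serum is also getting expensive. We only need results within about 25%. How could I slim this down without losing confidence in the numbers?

For 25%, I'd use five points in duplicate, cutting sample wells from 36 to 10.

1. Refit old runs using that subset and check that potencies agree within about 10 to 15%.
2. Space dilutions roughly threefold around the expected IC50, covering 20 to 80% inhibition.
3. Keep an eight-point duplicate reference, blanks, uninhibited wells and a control extract on each plate. Fit shared plateaus and slope only where full curves match.
4. Some preservatives lower the maximum and change the slope, mimicking extra allergen. Glycerol and phenol may not, so compare reference curves once with and without each at your strongest working concentration. Start below any interference, or use a reference with matching additives, diluted identically.
5. Repeat only for duplicate CVs above 20%, an unbracketed IC50, nonparallelism or a control outside 20% of target.

Keep full curves for new suppliers. Half-area plates can roughly halve serum use again, after one comparison run.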